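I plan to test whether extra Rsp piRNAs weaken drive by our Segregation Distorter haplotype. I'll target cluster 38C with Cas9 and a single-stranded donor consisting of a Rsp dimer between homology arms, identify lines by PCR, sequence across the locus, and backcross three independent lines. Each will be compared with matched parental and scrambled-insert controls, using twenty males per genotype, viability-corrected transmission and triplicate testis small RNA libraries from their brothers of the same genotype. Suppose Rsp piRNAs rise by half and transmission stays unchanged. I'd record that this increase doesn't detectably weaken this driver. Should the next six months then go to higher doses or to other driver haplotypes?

Unchanged transmission would support the sentence I intend to record, provided I give its confidence interval with males as the replicates. The libraries come from brothers of the same genotype, so the increase is present in testes carrying the driver. Viability correction deals with differential survival of progeny, while the scrambled insert and three independent lines make it unlikely that damage to 38C or an off-target edit is concealing suppression.

Linkage deserves a thought, because 38C lies on chromosome 2 near Sd, and backcrossing will seldom separate it from the native Rsp locus. My matched controls should share that array, though. Nor do I expect the insert to become a meaningful target itself, since a dimer is tiny beside the hundreds of repeats on a sensitive chromosome.

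The larger risk is that a rise of half is biologically small. If this driver depletes Rsp piRNAs to, say, a quarter of normal, my insert would restore them to less than two-fifths. Strong drive could also absorb a modest rescue while still eliminating nearly every sensitive sperm. I can't tell whether either applies, but both leave the hypothesis alive. Another haplotype might respond more readily, yet it would bring different modifiers and perhaps inversions, and another null at the same dose would leave me with the same doubt. A much larger increase would be informative either way, although whole-testis libraries still won't prove that the piRNAs reach the critical stage.

I'll spend the six months on higher doses against this driver, using longer Rsp inserts at 38C under the same control design. I'll add libraries from non-driving males carrying the same sensitive chromosome without an insert, so that I can aim to reach or exceed their Rsp piRNA level.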